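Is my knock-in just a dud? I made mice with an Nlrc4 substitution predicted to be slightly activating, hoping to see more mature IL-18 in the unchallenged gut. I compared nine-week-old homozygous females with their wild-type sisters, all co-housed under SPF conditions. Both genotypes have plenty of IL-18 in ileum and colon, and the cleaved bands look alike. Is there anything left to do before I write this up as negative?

Your result is inconclusive, and the clue is that your wild types have plenty of IL-18. Gut commensals induce it, potentially swamping a slight genetic effect however well you match the sisters. Take the microbes away and that background can almost disappear while the mutation keeps generating mature cytokine.

Check serum now, as it may differ even in SPF mice. Then ask a gnotobiotic core to rederive heterozygous embryos and breed germ-free littermates, monitored by culture and 16S PCR. Compare both genotypes under both housing conditions, with numbers based on your current variance. Keep the SPF pair in case your allele needs microbial ligands.

Measure IL-18 per milligram of whole tissue in one run. For each segment, fit genotype, housing, and their interaction, which estimates (mutant − wild type) germ-free minus (mutant − wild type) SPF. Look for a stronger 18 kDa band too.

This approach rests on one mutant line, so check that your germ-free controls actually fall. Antibiotics are an incomplete, unvalidated substitute, and stimulation may raise both genotypes equally.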